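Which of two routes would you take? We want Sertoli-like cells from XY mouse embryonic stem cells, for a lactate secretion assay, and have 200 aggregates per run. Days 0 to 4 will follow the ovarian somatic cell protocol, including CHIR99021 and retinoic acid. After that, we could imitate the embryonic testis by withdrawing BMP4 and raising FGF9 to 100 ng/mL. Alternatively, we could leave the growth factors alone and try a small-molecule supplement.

Both routes begin with cells that already have a signalling history. A redesign based on the embryo can overlook that history, because a stimulus supplied days earlier may still be steering the culture. Your CHIR99021 is needed to induce Nr5a1, but the WNT activity it triggers may also leave an ovarian bias. That explanation is unproven. What is known is that 100 ng/mL FGF9 doesn't replace WNT inhibition, and that going without BMP4 is an untested change to the gonadal induction medium. With the first route, you risk measuring lactate from cells that aren't Sertoli-like.

Take the second, and make the supplement the WNT inhibitor IWR1. Add it on day 4 at 20 μM, with BMP4 still at 20 ng/mL and FGF9 still at 2 ng/mL. Although BMP promotes ovarian development in embryos, this combination gives functional Sertoli-like cells. Don't borrow the customary 2 μM dose, which is tenfold below the one known to work. Use 10% KnockOut Serum Replacement if you can, and harvest around day 8, as day 6 is too early. Set aside a few aggregates without IWR1, against which your treated cells should show more Amh and less Foxl2.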